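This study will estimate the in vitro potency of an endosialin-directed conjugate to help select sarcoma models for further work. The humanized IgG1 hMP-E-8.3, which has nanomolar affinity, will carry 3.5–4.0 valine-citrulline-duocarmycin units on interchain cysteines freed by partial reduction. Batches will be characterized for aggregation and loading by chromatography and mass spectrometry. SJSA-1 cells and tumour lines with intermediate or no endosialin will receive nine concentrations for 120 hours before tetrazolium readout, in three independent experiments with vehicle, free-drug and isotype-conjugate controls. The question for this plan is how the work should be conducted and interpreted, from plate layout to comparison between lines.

I picture an SJSA-1 cell just after detachment, possibly with some endosialin clipped off. Overnight attachment should let it replenish that. It then binds conjugate, internalizes it over hours and releases duocarmycin in its lysosomes. DNA alkylation stalls replication, with death following over days, so 120 hours suits this payload.

Could its untreated neighbour run out of room first? At a rough doubling time of one to one and a half days, I expect ten- to thirtyfold expansion. That would distort potency if controls plateaued early, but seeding lightly should keep them growing. Meanwhile, a damaged cell may enlarge and keep reducing tetrazolium. Against so much control growth, I expect this mainly to raise the curve's floor without concealing a strong response.

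I also wonder whether an endosialin-negative cell meets enough drug through pinocytosis or linker cleavage to erase selectivity. That is plausible at the highest doses, but unlikely to rival receptor uptake at low nanomolar concentrations, and the isotype conjugate measures it directly.

I would go ahead as planned, seeding roughly 500 to 2,000 cells per well in 96-well plates, adjusted so each line stays subconfluent and within the linear assay range. I would fill edge wells with buffer, distribute triplicates across the interior, and include vehicle and cell-free blanks on each plate. The next day, I would take a baseline reading and add nine fourfold dilutions from about 100 nM, matching the isotype's loading and extending free drug lower if needed. From four-parameter fits, I would report IC50 and maximal inhibition, comparing lines alongside growth rate, surface endosialin and free-drug sensitivity. I expect the clearest advantage over isotype in SJSA-1, less in intermediate lines and little in negative ones, and would select models combining that selectivity with deep inhibition.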